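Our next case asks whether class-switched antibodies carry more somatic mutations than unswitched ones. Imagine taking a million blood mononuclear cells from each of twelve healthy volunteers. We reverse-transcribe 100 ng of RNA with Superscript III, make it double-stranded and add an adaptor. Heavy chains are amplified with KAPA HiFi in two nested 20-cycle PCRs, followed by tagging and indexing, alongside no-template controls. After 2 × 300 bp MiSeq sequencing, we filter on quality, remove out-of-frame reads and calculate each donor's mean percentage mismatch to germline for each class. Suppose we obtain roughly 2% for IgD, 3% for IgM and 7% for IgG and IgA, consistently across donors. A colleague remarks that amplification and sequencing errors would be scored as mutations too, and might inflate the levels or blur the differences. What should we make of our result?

We notice that the protocol has no unique molecular identifiers, so we cannot build consensus sequences, and any wrong base that survives filtering will count as a mutation. How much could that add?

Reverse transcription makes roughly one error per ten thousand bases, or 0.01%. KAPA HiFi makes on the order of one per million bases per doubling, so even 40 cycles plus indexing add only about 0.01% or less. Sequencing is the largest source, contributing perhaps a few tenths of a percent after quality filtering. Across a 300-base variable region, we therefore expect roughly one false mismatch, against about 6 observed for IgD, 9 for IgM and 21 for IgG and IgA.

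We also ask whether the errors could favour one class. All classes pass through the same enzymes and instrument, and we score similar variable regions in each, so they acquire about the same small addition. That raises the IgD figure most in proportional terms, but leaves the gap of four to five percentage points between switched and unswitched antibodies essentially untouched. Errors would matter much more if we were counting perfectly unmutated sequences or rare variants, but we are comparing means over many reads.

Our result stands. In these donors, IgG and IgA transcripts carry substantially more somatic mutations, about 7%, than IgM at 3% or IgD at 2%, as we would expect from their more frequent passage through germinal centres.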